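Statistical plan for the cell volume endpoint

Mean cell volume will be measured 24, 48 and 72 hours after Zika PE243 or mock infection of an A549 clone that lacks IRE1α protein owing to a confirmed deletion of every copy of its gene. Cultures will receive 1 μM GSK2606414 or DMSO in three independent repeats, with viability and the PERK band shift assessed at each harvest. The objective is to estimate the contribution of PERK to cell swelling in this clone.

The standard inhibitor comparison will be used. In Zika-infected A549 cells that express IRE1α, GSK2606414 partially lowers its phosphorylation at 48 and 72 hours, which prevents assigning late phenotypes to PERK alone. This clone has no IRE1α, so neither the compound itself nor the loss of PERK signaling can act through it. We will subtract the vehicle mean from the drug mean within each repeat, time and infection group. Differences in viable cultures with PERK blocked will be reported as the contribution of PERK in this clone at all three times.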